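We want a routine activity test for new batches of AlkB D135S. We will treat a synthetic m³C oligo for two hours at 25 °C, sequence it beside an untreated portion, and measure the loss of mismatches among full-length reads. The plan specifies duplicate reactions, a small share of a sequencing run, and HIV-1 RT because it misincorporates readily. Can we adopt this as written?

I'd revisit the reason given for the polymerase. It describes average behaviour, whereas your assay depends on behaviour at one unusual base. To report that base, an enzyme must both insert the wrong nucleotide and extend beyond it, and a high everyday error rate guarantees neither. Selecting on such a proxy can leave you with fewer informative products.

In your test, each stop at m³C removes a methylated molecule from the count, while demethylated molecules pass freely. That wastes scarce reads and can make a partly active batch look better than it is.

ProtoScript II is the better first choice, odd as that sounds for an M-MuLV derivative. On synthetic m³C RNA it stalls less than HIV-1 RT, and its mismatch rate is slightly above those of HIV-1 RT and RT-1306, the variant evolved for m¹A. There is no established explanation, and another sequence or more magnesium for the HIV enzymes could shift the order.

Write ProtoScript II into the protocol, in its supplied buffer with 1 mM dNTPs and 10 mM DTT. One hour at 42 °C is enough for an oligo. Ligate the second adapter to the cDNA so that stops stay visible, and confirm performance on your untreated oligo by dividing mutated read-through reads by all reads reaching the site.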